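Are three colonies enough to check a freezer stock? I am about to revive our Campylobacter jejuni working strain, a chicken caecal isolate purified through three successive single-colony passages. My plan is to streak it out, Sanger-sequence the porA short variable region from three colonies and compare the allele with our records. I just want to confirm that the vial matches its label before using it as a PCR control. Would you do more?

Three colonies are fine for this job.

Colony picking becomes misleading when you use it to describe material that could contain several types, such as the caecal contents your strain originally came from. There, dozens of identical picks can conceal other abundant types on the same plate, and you would deep-sequence the sample itself to learn its composition.

Your stock, however, has been through three single-colony passages. It descends from one clone, so there is no mixture for the picks to misrepresent, and any well-isolated colony should carry the strain's allele. Deep sequencing of the vial or of a plate harvest is unnecessary for a routine identity check.

Streak it on your usual medium, incubate microaerobically and choose three well-separated colonies. Amplify the region from each, include a no-template control and read both strands. Compare the clean sequences with the recorded allele. If they disagree with it, check the labelling and return to the master stock. If all three match, record the check and use the strain as your PCR control.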